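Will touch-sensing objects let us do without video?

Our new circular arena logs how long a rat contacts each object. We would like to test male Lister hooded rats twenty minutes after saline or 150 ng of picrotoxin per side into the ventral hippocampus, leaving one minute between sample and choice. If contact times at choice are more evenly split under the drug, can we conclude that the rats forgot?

Best answer: That split would have several possible readings. The treatment reduces sampling and can cause wet dog shakes in most rats and seizures in a few, even in a nonaversive task. Seizure-related activity, too little acquaintance with the objects, and disrupted recognition or novelty processing are all contenders, and choice contacts cannot pick among them.

Reports from different labs disagree, so film your own pilot against saline. Score shakes and convulsions through the first 30 minutes, plus sample exploration and line crossings. Compare the time at each object as well as (novel − familiar)/(novel + familiar).

If rats shake or sample less, a smaller dose with matched sampling is worth a try, though 100 ng can still cause signs. A true impairment becomes the leading explanation if the deficit remains without signs, low sampling or hyperactivity.

Dorsal inactivation impairs preference even across a one-minute gap, so add counterbalanced dorsal muscimol if you need to establish hippocampal involvement.

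Keep the camera, and while side effects remain, report them together with "reduced novelty preference" instead of claiming forgetting.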